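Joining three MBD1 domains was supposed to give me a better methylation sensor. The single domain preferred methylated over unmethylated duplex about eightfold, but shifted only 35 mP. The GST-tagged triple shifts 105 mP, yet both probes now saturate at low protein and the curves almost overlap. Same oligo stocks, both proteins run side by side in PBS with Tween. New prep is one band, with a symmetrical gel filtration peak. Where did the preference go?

The preference is probably hidden by avidity at the salt concentration of PBS. Three domains, doubled by GST dimerization, can bind even unmethylated DNA tightly. If both Kd values fall below the probe concentration, both curves simply report how much probe is present.

- Try 150, 300, 400 and 500 mM total NaCl to weaken backbone contacts, titrating protein to several micromolar as affinity falls. My best bet is 300 to 400 mM with 0.5 to 1.5 µM protein. This may not hold in every setup, so check both probes at each salt.
- Drop the probe to about 0.5 to 1 nM and extend the protein dilutions downward. If the midpoints move, you were titrating probe.
- If overlap persists, titrate in poly(dI-dC), starting around 1 to 50 ng/µL.

Keep the single domain as a reference and choose the condition with the largest mP gap between probes. Failing that, cleave off GST or use two domains, accepting a somewhat smaller shift.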